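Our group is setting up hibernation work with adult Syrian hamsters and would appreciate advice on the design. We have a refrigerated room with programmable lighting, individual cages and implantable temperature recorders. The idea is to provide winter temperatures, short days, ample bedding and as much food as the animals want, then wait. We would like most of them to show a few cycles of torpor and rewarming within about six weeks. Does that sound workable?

The unlimited food is what stands out. These hamsters are facultative hibernators, and when well supplied they take about three months to start. Shortage can cut that to one.

First obtain approval covering restriction in the cold, because animals that cannot rewarm may die. House them singly at 5 °C with eight hours of light, constant water and normal feeding on days 0–20. Keep all three weeks, as shorter acclimation can leave animals entering torpor without continuing to cycle. Aim for 115–135 g, using about 8–10 g of food daily if needed. Those above 140 g often hibernate poorly.

Remove hoards but preserve nests. Feed 10 g on day 21, 5 g on day 22 and 3 g daily from then on. Expect torpor around day 31.

These timings come from one laboratory and the food type is uncertain, so pilot either chow or sunflower kernels, tracking weight, onset and spontaneous arousals. Log temperature at least every 90 minutes, set weight-loss and bout-length limits for rewarming and refeeding, and watch torpid animals breathe for five minutes daily. Call a veterinarian immediately if breathing is undetectable.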